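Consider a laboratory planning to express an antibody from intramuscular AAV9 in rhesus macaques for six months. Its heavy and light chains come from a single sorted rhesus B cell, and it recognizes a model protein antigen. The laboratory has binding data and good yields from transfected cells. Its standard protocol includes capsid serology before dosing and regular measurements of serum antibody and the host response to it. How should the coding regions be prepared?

The preparation of an antibody for vectored delivery depends on where its parts originate. With a mouse hybridoma, investigators face a choice between keeping the variable domains and transferring their binding loops to macaque frameworks. Assuming that transfer is essential can cost months, because mouse variable domains on rhesus constant regions are sometimes expressed durably without immunosuppression. For such an antibody, a small trial of the plain chimera should precede further engineering.

In this example, both chains come from a rhesus B cell. The frameworks already belong to the recipient species, so there are no mouse domains to retain or replace, and no chimera to evaluate.

The ordinary procedure therefore applies. Clone the paired variable regions with rhesus constant regions into the expression cassette, package it in AAV9, and select animals that are seronegative for the capsid. The standard protocol already covers anti-drug antibodies, which even rhesus-derived proteins can elicit. The laboratory should keep the variable regions as isolated, inject the vector, and collect samples on its usual schedule.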